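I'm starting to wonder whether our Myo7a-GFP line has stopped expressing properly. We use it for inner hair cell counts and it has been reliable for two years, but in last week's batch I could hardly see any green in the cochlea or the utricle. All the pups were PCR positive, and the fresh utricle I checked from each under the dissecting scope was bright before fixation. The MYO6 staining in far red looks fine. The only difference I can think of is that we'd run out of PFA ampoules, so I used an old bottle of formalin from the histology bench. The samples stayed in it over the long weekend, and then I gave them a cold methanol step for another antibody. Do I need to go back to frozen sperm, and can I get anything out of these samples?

There's no need to go back to frozen sperm. Bright fresh utricles show that the line is expressing, and your processing almost certainly killed the fluorescence. Methanol denatures GFP, and a long weekend in old formalin, which can turn acidic and usually contains methanol, adds to the damage.

The protein should still be there, so restain with a polyclonal anti-GFP, such as chicken at 1:500 to 1:1,000 overnight at 4°C with 0.3% Triton and serum. Use a red secondary if that channel is free, since overfixation raises green background, and avoid the host species of your other primaries. If it's weak, try citrate retrieval at pH 6 on one spare piece, imaging MYO6 first because heat can spoil the existing stain.

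You can also count inner hair cells straight from the MYO6 channel, identifying them as the single row medial to the pillar cells. Check on an older sample that MYO6 and GFP counts agree before pooling batches.

Next time, fix in fresh, methanol-free 4% PFA for 30 to 60 minutes at room temperature, then hold in PBS at 4°C. PFA made from powder and frozen in aliquots is a good backup. If the other antibody needs methanol, give it the opposite ear or include anti-GFP routinely.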